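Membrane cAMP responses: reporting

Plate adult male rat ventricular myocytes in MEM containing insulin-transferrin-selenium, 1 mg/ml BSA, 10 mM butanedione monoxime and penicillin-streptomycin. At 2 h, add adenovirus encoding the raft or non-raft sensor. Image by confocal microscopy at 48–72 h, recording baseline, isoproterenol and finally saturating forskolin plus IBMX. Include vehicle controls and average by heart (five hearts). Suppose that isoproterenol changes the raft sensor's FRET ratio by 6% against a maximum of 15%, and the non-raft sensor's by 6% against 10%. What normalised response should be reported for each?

Report 40% of maximum for the raft sensor (6/15) and 60% for the non-raft sensor (6/10). Targeting can alter a sensor's dynamic range, so identical raw changes need not represent equal activation. Scaling each response to its own forskolin plus IBMX maximum accounts for this, and shows that isoproterenol drives the non-raft sensor through more of its available range.

Calculate the percentage for each cell, correcting for any vehicle drift, then average within each heart and report the mean and its uncertainty with n = 5. Give the raw changes and maxima alongside, and label the normalised values as percentages of maximal FRET response, since FRET is not linear with cAMP concentration.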